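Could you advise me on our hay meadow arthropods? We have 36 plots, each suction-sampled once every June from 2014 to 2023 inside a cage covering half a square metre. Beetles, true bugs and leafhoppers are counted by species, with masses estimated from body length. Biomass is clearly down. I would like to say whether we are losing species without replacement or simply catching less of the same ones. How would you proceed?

Begin by finding out how much turnover appears when no time has passed. Avoid pooling and reshuffling years for this. If everything dropped by a quarter, the reshuffled samples would too, and your correction would erase the drop.

Instead, turn every June sample into two. Draw a Poisson number averaging half its count, assign that many random individuals to A, and give B the others, keeping both occupied. Going from A to B and back, record the biomass of species that vanish, the biomass of those that appear, and the change in the rest. Enter these as lag zero.

Now do likewise across years, starting from 2014 through 2018. Keep A with A and B with B, so every point represents equal effort. Model each component against lag, zero included, with plot and both years as random effects. Summarise 1,000 fits to random subsets that use each sample at most once.

Deepening losses alongside flat gains suggest unreplaced species, though not necessarily extinctions. Agreement with true replicates has only narrow support, so try second cages in several plots.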